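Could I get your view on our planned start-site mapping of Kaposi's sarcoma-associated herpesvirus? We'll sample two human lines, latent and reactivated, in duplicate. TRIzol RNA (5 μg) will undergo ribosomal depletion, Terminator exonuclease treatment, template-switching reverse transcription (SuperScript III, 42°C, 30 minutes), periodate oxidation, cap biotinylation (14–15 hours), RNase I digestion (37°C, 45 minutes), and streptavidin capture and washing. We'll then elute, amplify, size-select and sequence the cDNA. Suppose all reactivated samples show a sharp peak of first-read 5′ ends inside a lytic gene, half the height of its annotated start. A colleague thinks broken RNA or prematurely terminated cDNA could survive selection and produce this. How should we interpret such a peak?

Cap trapping was developed for cellular transcripts and relies on a cap diol and on RNase-sensitive RNA wherever cDNA is missing. KSHV messages are made by host polymerase II and conventionally capped, so they meet those requirements.

Broken RNA could escape Terminator if it has a 5′ hydroxyl, but it has no cap to capture. Its 3′ diol can be biotinylated, but RNase I removes that unpaired end. Prematurely terminated cDNA is plausible on GC-rich viral RNA, yet it leaves unpaired RNA between the hybrid and the cap, which RNase I cuts, releasing the cDNA. Template switching further favours capped ends. Even at a rough 1% leakage, matching half the annotated peak would require about fifty times as many adaptor-bearing artefacts at one position as complete cDNAs, which is unlikely.

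Cleavage followed by recapping would pass selection, but it would need to be unusually efficient and site-specific. Internal promoters, by contrast, are common in compact herpesvirus genomes.

The peak should be interpreted as a genuine capped 5′ end, most likely an internal lytic start site, rather than selection leakage. Paired reads can show whether it serves a shorter isoform or a downstream gene, while its height only approximates relative abundance.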